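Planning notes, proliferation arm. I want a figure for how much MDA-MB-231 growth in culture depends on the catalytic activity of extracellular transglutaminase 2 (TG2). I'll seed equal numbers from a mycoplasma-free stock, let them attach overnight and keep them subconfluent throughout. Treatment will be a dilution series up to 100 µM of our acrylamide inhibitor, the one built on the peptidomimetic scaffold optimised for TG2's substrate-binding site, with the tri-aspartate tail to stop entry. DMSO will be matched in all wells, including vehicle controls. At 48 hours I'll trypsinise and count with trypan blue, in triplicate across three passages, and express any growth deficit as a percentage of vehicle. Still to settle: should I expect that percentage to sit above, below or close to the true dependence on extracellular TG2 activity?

I expect it to sit close to the true dependence, reading from the plateau of the dilution series. Transglutaminases share their catalytic residues, so could hitting a relative inflate the deficit? That enzyme would have to be outside the cells, active, inhibited and needed for growth. The scaffold's fit to TG2's substrate site favours TG2, and the tail keeps it from intracellular relatives. Selectivity may slip at 100 µM, but the main external candidate, factor XIII from serum, cross-links fibrin and is unlikely to drive subconfluent growth on plastic. I'll use the plateau deficit as my 48-hour figure, with a value near zero meaning little dependence.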